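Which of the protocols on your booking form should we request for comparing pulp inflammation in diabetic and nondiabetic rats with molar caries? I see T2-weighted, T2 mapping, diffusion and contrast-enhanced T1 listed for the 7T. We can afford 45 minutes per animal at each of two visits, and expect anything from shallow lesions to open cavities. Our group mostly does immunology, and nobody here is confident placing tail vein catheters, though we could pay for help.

Request T2-weighted imaging plus T2 mapping. Neither needs a catheter. The first shows the signal pattern in the pulp and any periapical changes, and the second gives an edema-sensitive value in milliseconds that you can compare across groups and visits.

Allow about 15 minutes for setup, 10 for T2-weighted images and 15 for mapping, leaving five spare. Ask for a surface coil, roughly 100 to 150 µm in plane and slices no thicker than 0.5 mm. Skip diffusion, which distorts badly around teeth and air.

Contrast-enhanced T1 is the better choice if you need to know whether the pulp is still perfused. That matters for open cavities, where severe inflammation or necrosis can darken the pulp and make a badly diseased tooth look mild. If you expect many, pay for catheter help at the second visit and substitute short scans before and after contrast for the T2-weighted scan, reading the pattern from the mapping echoes. Check kidney function with your vet first, since diabetes can slow gadolinium clearance.

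Compare groups at similar lesion depths, ideally from final micro-CT, because diabetic rats may simply develop worse caries. In young rats, even sound pulp horns are bright on T2-weighted images, so rely on histology for shallow lesions. For deeper ones, score dark zones and how far the brightness spreads, since its peak may not rise. Measure sound molars as internal controls, record glucose at each visit, and collect the jaws for immunostaining to confirm inflammation, as these scores aren't validated. Pilot one rat from each group before booking the rest.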